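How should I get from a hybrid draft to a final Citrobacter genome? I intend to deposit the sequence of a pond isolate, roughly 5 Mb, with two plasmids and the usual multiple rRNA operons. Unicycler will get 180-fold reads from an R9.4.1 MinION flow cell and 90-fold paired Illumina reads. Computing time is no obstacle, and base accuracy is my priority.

Best answer: Consider what kind of error each step leaves for the next. In any chain of corrections, a stage can raise the total and still be useful, if it exchanges a few permanent defects for many temporary ones. Anyone who insists on improvement at every stage will throw that stage out.

For you, the stage at risk is nanopore polishing. The lasting defects are probably in places such as your rRNA operons, whose copies short reads struggle to tell apart. The temporary ones are miscounted runs of a single base. Leave the long reads out of polishing and you may deposit errors that you had the data to fix.

In Salmonella with this chemistry, medaka takes a Unicycler assembly from tens of errors to thousands, yet NextPolish then leaves about six, against several dozen when used alone. I'd suspect the same of Citrobacter, but that needs checking.

Run medaka once with your basecaller's model, followed by four rounds of NextPolish. Make a second version with NextPolish only. Align the two finished assemblies with MUMmer and inspect each disagreement against both read sets, especially in repeats and homopolymers. If the benefit carries over, long reads anchored outside the repeats should support the medaka version, and short reads should confirm its homopolymer lengths. In that case, deposit it.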